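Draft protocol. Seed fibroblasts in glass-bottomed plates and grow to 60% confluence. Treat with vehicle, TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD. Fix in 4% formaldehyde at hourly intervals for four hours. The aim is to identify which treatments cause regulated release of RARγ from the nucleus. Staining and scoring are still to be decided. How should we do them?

Comments. You want to read regulation from a change of location in dying cells. Targeted and indiscriminate release can look identical until you watch a similar protein as well. Scoring RARγ alone would probably count both cocktails as regulated. Yet TNF plus Smac mimetic leaves its paralog RARα nuclear, while the cycloheximide cocktail, for reasons not established, releases both. Each treatment therefore needs its own comparison.

1. Stain RARγ and RARα by the same method in every condition, including times before rupture.
2. Subtract background and calculate C/(C+N), where C and N are integrated cytoplasmic and nuclear intensities.
3. Judge shifts against variation among vehicle replicates, and confirm by fractionating the endogenous proteins.
4. Report "selective relative to RARα" where only RARγ moves, and "not specific to RARγ" where both do.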